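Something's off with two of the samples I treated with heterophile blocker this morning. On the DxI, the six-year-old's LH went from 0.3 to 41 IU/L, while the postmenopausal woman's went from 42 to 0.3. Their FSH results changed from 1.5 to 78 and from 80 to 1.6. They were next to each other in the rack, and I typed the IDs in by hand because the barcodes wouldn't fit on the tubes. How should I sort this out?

The two treated samples were almost certainly swapped. The child's treated results (LH 41, FSH 78) match the woman's originals (42 and 80), and the woman's (0.3 and 1.6) match the child's (0.3 and 1.5). A blocker effect wouldn't exchange both hormones so neatly.

Hold both sets of treated results, then work through this:

- Compare the tube labels and rack positions with the IDs in the DxI record, if the tubes are still there. A mismatch points to typing or loading. If everything agrees, the sera probably went into the wrong blocking tubes.
- Prepare fresh treated aliquots from the original barcoded specimens, one patient at a time, and run each alongside its untreated serum. Rerunning this morning's tubes could just repeat the mix-up.
- Expect the child to stay low and the woman high. If each pair agrees within your usual limit, report no evidence of heterophile interference by this test. If a large change persists, check that specimen on another platform.

Invalidate this morning's results rather than reassigning them, record the incident, and check the other hand-entered samples in that run. If anything was released, call the clinicians now, since the child's values could prompt an unnecessary workup.

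Next time, transfer each treated sample into a barcoded secondary tube, or an insert cup seated in one, so the analyzer reads the ID.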